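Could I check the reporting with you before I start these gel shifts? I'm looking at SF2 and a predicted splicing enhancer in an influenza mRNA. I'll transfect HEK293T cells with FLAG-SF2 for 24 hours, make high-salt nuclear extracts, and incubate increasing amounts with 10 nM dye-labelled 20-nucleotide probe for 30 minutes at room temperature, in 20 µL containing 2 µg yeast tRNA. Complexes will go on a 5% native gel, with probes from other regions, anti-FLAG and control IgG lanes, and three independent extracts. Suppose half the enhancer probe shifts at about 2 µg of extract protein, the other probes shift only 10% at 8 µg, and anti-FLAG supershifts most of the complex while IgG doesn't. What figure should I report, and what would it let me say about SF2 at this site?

Let's label the horizontal axis first. We are titrating total extract protein, of which active SF2 is an unknown fraction, so the midpoint can't be converted to a dissociation constant. We have 10 nM probe in 20 µL, or 200 fmol, and shifting half takes at least 100 fmol of binding protein. That is roughly 3 ng of SF2, or 0.15% of our 2 µg, which is plausible after overexpression. The midpoint may therefore reflect SF2 abundance as much as affinity, and the tRNA and other extract components affect it too.

Does that undermine the comparison between probes? It shouldn't, provided we compare them within each extract at matched salt. The enhancer reaches 50% with a quarter of the protein that shifts only 10% of the others. Ordinary loading or labelling differences are far too small to explain that, especially when we measure the bound fraction within each lane.

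Next, what is in the band? The anti-FLAG supershift, with IgG negative, places FLAG-SF2 in most of the complex. A partner could be recruiting it, although a 20-nucleotide probe leaves limited room and direct binding is the natural reading for an RNA-binding protein at its predicted motif. That limits our wording without overturning the result.

We should report half-maximal shifting at about 2 µg of nuclear extract protein per 20 µL, or 0.1 mg/mL, with 10 nM probe and 2 µg tRNA, giving the spread across the three extracts. For the other probes, we report 10% shifted at 8 µg, with the midpoint not reached. We can say that an SF2-containing complex forms preferentially on this sequence in vitro. A Kd and proof of direct contact would need purified SF2, while assigning binding to the motif would need a mutated probe, and enhancer function would need a splicing reporter.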